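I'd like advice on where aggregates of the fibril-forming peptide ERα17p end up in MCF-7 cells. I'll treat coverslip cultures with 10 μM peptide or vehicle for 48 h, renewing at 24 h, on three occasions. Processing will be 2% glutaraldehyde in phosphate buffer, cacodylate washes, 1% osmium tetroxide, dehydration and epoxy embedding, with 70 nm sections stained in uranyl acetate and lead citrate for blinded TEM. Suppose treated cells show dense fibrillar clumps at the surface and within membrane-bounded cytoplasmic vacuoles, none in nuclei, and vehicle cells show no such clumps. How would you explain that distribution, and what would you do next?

We should first ask whether processing could make these clumps. Phosphate can precipitate with uranyl or lead stains, but the cacodylate washes remove it, and vehicle cells would share any deposits. Glutaraldehyde crosslinks peptide, yet is unlikely to build fibrils from a dilute solution and place them inside vacuoles. Dehydration and embedding may compact clumps, but will hardly move fixed material across membranes.

Sectioning matters more, because a 70 nm slice through a surface pocket can look like a closed vacuole. That could explain some peripheral profiles, but is unlikely to explain those deep in the cytoplasm. Our stains also show density without identifying peptide, although fibrils confined to treated cultures make ERα17p the likeliest source.

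We would therefore read this as peptide aggregating in the medium or at the membrane, adhering to the surface, and being engulfed into endosomal or lysosomal compartments, plausibly by macropinocytosis. The enclosing membrane would keep aggregates from the nucleus, although soluble peptide there would be invisible.

Next, we would confirm identity by immunogold detection of the peptide, and add ruthenium red during fixation to mark pockets still open to the surface. A time course with LAMP1 labelling, including a short uptake comparison at 4 °C and 37 °C, would then test the route.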